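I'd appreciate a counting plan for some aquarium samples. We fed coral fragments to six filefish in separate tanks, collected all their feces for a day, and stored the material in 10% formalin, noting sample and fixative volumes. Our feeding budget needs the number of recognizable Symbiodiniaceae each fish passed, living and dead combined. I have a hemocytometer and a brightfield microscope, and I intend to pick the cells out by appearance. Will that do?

Yes, it will. Appearance becomes misleading when an intact cell is taken to have been alive, since dead symbionts can keep their shape. That question would call for trypan blue staining of the fixed material, checked against fixed controls. Your budget combines living and dead cells, so an intact dead cell belongs in the tally and an ordinary unstained count is right.

Homogenize each sample for about five seconds with the formalin fumes contained, then pass it through 120 µm and 20 µm mesh. Make eight hemocytometer counts of the filtrate with a 20× objective. Include round cells about 6–12 µm across that show organelles and a prominent pyrenoid or accumulation body, confirming their identity at higher power.

Multiply the mean chamber concentration by the total suspension volume, including fixative, to get each fish's daily output. Average across the six fish, keeping any zeros. Label the result as recognizable cells passed, because fully digested cells leave nothing to count.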